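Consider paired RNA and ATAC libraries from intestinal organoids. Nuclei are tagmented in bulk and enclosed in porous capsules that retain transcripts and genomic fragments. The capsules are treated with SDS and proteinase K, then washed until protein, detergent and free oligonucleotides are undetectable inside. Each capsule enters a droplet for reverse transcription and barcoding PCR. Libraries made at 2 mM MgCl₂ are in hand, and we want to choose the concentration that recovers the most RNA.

Begin with where each count comes from. A nucleus holding M transcripts yields about U = M × e × d UMIs, where e is the efficiency of conversion to barcoded cDNA and d is the probability of sequencing a converted molecule. Magnesium affects e, so it is worth titrating.

For ATAC, let bulk tagmentation supply T fragments, a fraction f of which lie in peaks. Let side reactions in the droplet supply G more, with a much smaller fraction g in peaks. The fraction of reads in peaks is approximately FRiP = (fT + gG)/(T + G).

When intact nuclei are merely quenched with EDTA and washed, G can grow with magnesium. Surviving Tn5 apparently cuts DNA exposed by lysis, and free adapters prime unwanted amplification. That is the setting for decoy DNA and an adapter blocker.

These capsules, however, have been through denaturation, proteolysis and verified removal of free oligonucleotides. Magnesium cannot revive a digested enzyme, and absent adapters cannot prime. Thus G from these sources is effectively zero, and FRiP reduces to f, which was fixed during tagmentation. An ordinary titration without additives is appropriate.

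1. Divide one capsule preparation among 2, 3 and 4 mM MgCl₂, final in the droplet.
2. Hold enzymes, primers and nucleotides constant, remembering that nucleotides bind magnesium.
3. Reverse-transcribe at 42°C for 90 minutes.
4. Fill the Tn5 gaps before the first denaturation, then perform the barcoding PCR.
5. Sequence both libraries, and discard cross-modality reads identified by the constant sequence following the barcode.
6. Downsample to equal reads per nucleus and calculate median RNA UMIs. Record FRiP and unique ATAC fragments as routine quality measures, since magnesium can affect any PCR.
7. Adopt the concentration with the highest U that passes those checks, and use it for every organoid sample.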